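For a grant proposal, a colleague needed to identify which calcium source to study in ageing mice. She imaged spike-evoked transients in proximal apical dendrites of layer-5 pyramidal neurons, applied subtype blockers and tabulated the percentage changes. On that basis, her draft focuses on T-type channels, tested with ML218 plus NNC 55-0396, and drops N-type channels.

Dendritic calcium depends on the local spike's shape, which blockers can alter. Her table therefore cannot justify either decision. Those T-type drugs can lower the spike, so losing roughly a third of the signal need not mean substantial T-type entry. Blocking N-type channels can hide their contribution, since reduced BK potassium activation widens the spike and boosts calcium. Labs report differing effects, so she should check her own cells. Before choosing, she should record the spike where she imaged, under each blocker, and repeat N-type block after silencing BK with 1 μM iberiotoxin.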